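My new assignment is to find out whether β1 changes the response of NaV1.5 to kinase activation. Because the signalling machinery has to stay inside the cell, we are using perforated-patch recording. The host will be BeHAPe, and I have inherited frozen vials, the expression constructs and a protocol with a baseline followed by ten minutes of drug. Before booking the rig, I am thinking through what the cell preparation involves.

I should keep these cells in conditioned medium and separate them with a mesh. My habitual trituration in fresh medium would make them bleb on two counts, the shear and the medium itself, and perforation is useless without a tight seal first.

The medium sets my start date. It comes from cells grown in IMDM with 10% serum until a week past confluence, and I'll store it cold after 0.22 µm filtration.

A day after transfection, I'll loosen the cells with Versene, wash and suspend them in that medium, and promptly strain them through 10 µm nylon, hardly pipetting at all. They then rest overnight in it, sparsely spread among several dishes.

Timing worries me most at the rig. I get approximately 30 minutes of good morphology in bath solution, and sealing, perforation, baseline and drug all count against it. I'll budget one cell per dish.

The approach only eases blebbing and rests on one lab's conventional whole-cell experience, so I'll rehearse with a stopwatch to see whether perforation leaves enough time.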